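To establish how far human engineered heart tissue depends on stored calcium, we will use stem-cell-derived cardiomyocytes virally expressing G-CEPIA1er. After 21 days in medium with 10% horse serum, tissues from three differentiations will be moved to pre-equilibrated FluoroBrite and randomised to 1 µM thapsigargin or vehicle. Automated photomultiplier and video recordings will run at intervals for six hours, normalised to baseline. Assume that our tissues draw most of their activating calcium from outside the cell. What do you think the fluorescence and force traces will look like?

Let's sketch the two traces separately. G-CEPIA1er is bright when calcium inside the reticulum is high. Thapsigargin blocks SERCA, so whatever leaks out or is released is no longer replaced, and the signal should fall. Force follows cytosolic calcium, which we are assuming comes mostly across the surface membrane. FluoroBrite has ordinary DMEM calcium, about 1.8 mM, so that supply remains available.

Could six hours of recording imitate a drug effect? Bleaching, solvent and leaving serum can all cause drift, but they would have to rival the loss of signal from an emptied store. With intermittent illumination and pre-equilibrated medium, that is unlikely, and the randomised vehicle tissues share the same exposure, so we can read the drug against them.

We should also consider beating rate. If the tissues beat spontaneously, store depletion may change their rate and hence their force. That could shift the amplitude modestly, but shouldn't disguise continued contraction. Pacing, or comparing at similar rates, sharpens the estimate.

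So we expect fluorescence to fall over tens of minutes to a few hours, as the drug penetrates, and settle well below vehicle. It won't reach zero, because calcium-free indicator and tissue still fluoresce. Any true beat-linked dips should fade, although movement may leave a ripple. Meanwhile, the tissues should keep beating with most of their force, probably with a modest loss of amplitude and slower contraction and relaxation. Vehicle traces should stay fairly flat or drift gently. A depleted store alongside largely preserved force is the pattern expected from mainly extracellular activating calcium.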